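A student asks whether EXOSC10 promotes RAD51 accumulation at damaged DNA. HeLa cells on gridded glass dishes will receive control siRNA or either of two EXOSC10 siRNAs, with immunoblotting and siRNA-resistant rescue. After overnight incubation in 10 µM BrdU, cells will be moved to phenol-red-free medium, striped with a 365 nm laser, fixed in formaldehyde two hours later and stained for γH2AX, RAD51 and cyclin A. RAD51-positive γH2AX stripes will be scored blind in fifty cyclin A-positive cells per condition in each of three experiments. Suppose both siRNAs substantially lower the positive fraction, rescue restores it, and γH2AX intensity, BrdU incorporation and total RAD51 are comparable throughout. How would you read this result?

Fewer RAD51-positive stripes could simply mean that fewer cells are in a position to recombine, so my first concern is the cell cycle. Depleting an RNA exosome subunit could slow growth and enrich for G1, when RAD51 loading is normally minimal. However, scoring only cyclin A-positive cells restricts the comparison to S and G2. A shift within those phases remains possible, but comparable BrdU incorporation argues against a disturbance large enough to explain a substantial drop.

Next I wonder whether the cells receive equal damage. BrdU sensitises DNA to 365 nm light, so slowly replicating cells could suffer fewer breaks from an identical laser dose. Here both incorporation and γH2AX intensity are comparable, which makes that unlikely. It also means the stripes chosen for scoring should be equally easy to find in every condition. The laser produces a mixture of lesions, but the question concerns damaged DNA generally, so that does not undermine it.

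Could the knockdown just reduce the supply of RAD51? That protein is prone to siRNA off-target effects, and altered RNA turnover could also lower it. Yet total RAD51 is comparable, two siRNAs agree, and resistant EXOSC10 restores the response. Together these tie the defect closely to loss of EXOSC10.

That leaves the scope of the claim. A single two-hour sample cannot separate delayed loading from reduced loading or poorer retention, and EXOSC10 could act through RNA clearance, resection or another repair factor. All of these are compatible with its promoting accumulation.

I would read the result as good evidence that EXOSC10 promotes RAD51 accumulation at laser-damaged DNA in S/G2 HeLa cells at two hours, without implying a direct mechanism. I am fairly confident that the risk of an artefact is low, and the student should go ahead as planned.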